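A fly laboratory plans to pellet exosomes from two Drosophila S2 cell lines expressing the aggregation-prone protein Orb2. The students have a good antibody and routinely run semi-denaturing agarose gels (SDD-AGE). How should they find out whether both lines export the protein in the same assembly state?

SDD-AGE records only assemblies that survive SDS, so link subunits before detergent arrives. In N2a exosomes carrying Sup35 NM, this can reveal marked oligomer differences between apparently matching preparations. For Orb2, test whether that holds, starting with target-matched exosomes in 0.005% glutaraldehyde for 15 minutes at 37°C, followed by Tris quenching, SDS-PAGE and blotting.

Links record proximity, so include soluble-only exosomes, which can smear when their lysate does not. Since uneven cross-linking or packing could also shape the pattern, accept only differences that persist at equal total protein, across doses and after sonicating before cross-linking.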